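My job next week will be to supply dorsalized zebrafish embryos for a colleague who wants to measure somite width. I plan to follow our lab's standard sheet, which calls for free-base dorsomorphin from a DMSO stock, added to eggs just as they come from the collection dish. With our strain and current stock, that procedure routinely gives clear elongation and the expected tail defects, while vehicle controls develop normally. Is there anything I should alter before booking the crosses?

The only thing that gives me pause is the chorion. That worry belongs to the dihydrochloride salt in water, used at 10 μM from late blastula. It moderately dorsalizes dechorionated zebrafish, and the less certain finding is that much of the effect is lost in intact embryos. If I were getting a feeble response under those conditions, I would repeat with chorions off before touching the dose.

But our procedure already produces the phenotype in intact embryos. Whether the concern extends to free base in DMSO is unsettled in general, yet I don't need that answered to do this job. Removing chorions would only add handling of fragile embryos to a method that works.

I'll sort fertilized eggs, divide each clutch between drug and matched DMSO, and use the concentration and timing on the sheet. As always, I'll look for elongation at early somite stages before handing the embryos over, and keep a few to see their tails at one day. I'm booking the crosses and leaving the chorions on.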